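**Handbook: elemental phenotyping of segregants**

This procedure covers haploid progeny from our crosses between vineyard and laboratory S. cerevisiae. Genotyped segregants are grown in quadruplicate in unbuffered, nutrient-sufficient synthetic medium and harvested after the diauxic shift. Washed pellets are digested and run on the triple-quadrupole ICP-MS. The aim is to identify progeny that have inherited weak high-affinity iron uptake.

1. Acquire Mo as well as Fe, Cu, K, Mn, Mg, P, S and Zn. Poor uptake can raise molybdenum while iron and the other transition metals hold steady, so iron alone may misclassify affected progeny.

2. Validate first with fet3, ftr1 and ctr1 deletions and an iron-limited parent. Support for the Mo-only signature is limited to one screen, so Mo must prove measurable and elevated with our medium, timing and washes.

3. Adjust for biomass and plate, subtract the reference median, and divide by the robust standard deviation. This puts all elements on one scale.

4. Flag scores above about 3.5 for Mo or below −3.5 for Fe or Cu. Any one suffices, because some laboratories do find those two metals depleted.

5. Log high Mo as possible iron deficiency even when iron is normal. Include copper supply among the causes, since uptake requires copper.

6. Confirm by chelator sensitivity, iron-regulon induction and metal rescue, and plate on glycerol with and without iron or copper. Mitochondrial faults are the chief alternative and often lower K and Mn too.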